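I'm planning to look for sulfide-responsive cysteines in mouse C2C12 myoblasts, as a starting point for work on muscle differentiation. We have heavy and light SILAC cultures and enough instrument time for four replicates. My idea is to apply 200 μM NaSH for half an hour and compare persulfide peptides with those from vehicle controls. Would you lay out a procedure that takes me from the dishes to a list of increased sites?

Cells yield many putative persulfide peptides without any treatment, so only a rise over vehicle demonstrates induction. Adding NaSH doesn't guarantee one. In HEK293 cells your regimen measurably elevates almost no sites, while Na₂S₄ elevates nearly all those quantified. Labs differ here, as sulfide salts raise total persulfidation in endothelial cells and tenocytes given longer exposures. Site responses in myoblasts aren't established.

Your most important step is therefore a pilot in your own cells and assay. Compare vehicle, NaSH and a positive control of 200 μM Na₂S₄ for 30 minutes.

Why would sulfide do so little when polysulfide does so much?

Polysulfide reacts directly with reduced thiols, whereas sulfide needs an oxidation step. That chemistry is settled, but it is only a possible explanation for the flat response. The dose or timing might instead miss the rise. Why labs get different results is unknown.

Use this workflow for both the pilot and the main experiment.

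1. Quench with trichloroacetic acid, then label the denatured proteins with iodoacetyl-biotin.
2. Mix the SILAC partners, digest, and save some unenriched input.
3. Bind to streptavidin, elute with TCEP, alkylate and measure. Drop eluted peptides lacking cysteine. Elution strips the extra sulfur, so assignments are indirect.
4. Divide each treated-to-vehicle ratio by the median ratio of the input's non-cysteine peptides. Centering the eluate would cancel a general rise.
5. In the main experiment, swap labels across your four replicates. Accept sites quantified in at least three, up by 1.3-fold or more, with p ≤ 0.05 in a one-sample t-test.

Should neither donor work in the pilot, troubleshoot reagents, enrichment and normalization. Should only polysulfide work, explore other sulfide doses and times, or measure total persulfidation, before calling the myoblasts unresponsive. If NaSH works, trace polysulfide in the salt could be responsible, so describe the sites as NaSH-responsive and go on to the four replicates.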